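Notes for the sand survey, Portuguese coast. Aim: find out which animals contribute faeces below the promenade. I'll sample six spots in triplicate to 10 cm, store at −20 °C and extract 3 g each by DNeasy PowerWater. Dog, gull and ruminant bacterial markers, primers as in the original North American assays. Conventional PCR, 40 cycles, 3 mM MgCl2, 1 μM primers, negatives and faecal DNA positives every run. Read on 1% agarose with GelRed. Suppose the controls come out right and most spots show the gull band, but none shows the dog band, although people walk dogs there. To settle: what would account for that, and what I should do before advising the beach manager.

A missing dog band could arise in the primers, the processing or the sampling. North American primers might miss Portuguese dogs' gut bacteria, but these host-associated groups are widespread, so wholesale failure is unlikely. A positive control from local dog faeces would largely dismiss it, although carriage varies between animals.

Processing could lose some target. Sand can adsorb DNA, retain lysis buffer and release inhibitors, and PowerWater is designed for filters. Freezing may rupture cells, but their DNA stays in the sample unless meltwater is discarded. The gull bands argue against general extraction failure, though modest losses could hide a scarce marker. Generous magnesium, primers and cycling favour extra bands, while GelRed can shift apparent sizes, so neither readily explains a blank lane.

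Sampling matters much more. Gulls scatter droppings widely, whereas dogs leave a few discrete deposits that owners often remove. Eighteen extractions examine only 54 g of sand, and mixing to 10 cm dilutes surface residue. Dog markers also usually target anaerobes whose signal fades in aerated sand.

The likeliest reading is that gull contamination is widespread, while dog material is absent or below detection at those spots. Before advising, test several local dog stools, spike dilutions into this sand before extraction to establish a detection limit, and sequence a few gull bands. Then sample surface sand along dog routes. If recovery is good and those samples remain negative, report gulls as the most consistently detected of the sources tested, without claiming that dogs never contribute.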